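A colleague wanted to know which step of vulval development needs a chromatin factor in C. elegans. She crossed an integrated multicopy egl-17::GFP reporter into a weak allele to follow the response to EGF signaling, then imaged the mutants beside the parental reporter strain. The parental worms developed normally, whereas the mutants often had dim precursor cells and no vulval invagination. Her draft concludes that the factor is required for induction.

The conclusion so far applies only to mutants carrying the array. Wild-type worms may absorb a disturbance that tips a weak mutant into a more severe class, so the healthy parental strain cannot show that the array is neutral. The allele alone might permit induction and impair a later step.

She should recover wild-type and mutant lines, each with and without the array, from the same cross and grow them together at one temperature. She should then score precursor divisions and L4 vulval anatomy by DIC, without consulting GFP. If the allele's effect differs between backgrounds, the array-bearing chromosome is a modifier. Promoter copies, the integration site and linked variants would all remain possible causes.

The paper should describe the defect in array-free mutants, confirm it by rescue, and assess the pathway there, for example by in situ detection of endogenous egl-17 RNA.

There is little evidence on how often reporters behave this way, and hers may be innocent. Equal severity in both mutant lines, short of complete failure, would justify using it under these conditions.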